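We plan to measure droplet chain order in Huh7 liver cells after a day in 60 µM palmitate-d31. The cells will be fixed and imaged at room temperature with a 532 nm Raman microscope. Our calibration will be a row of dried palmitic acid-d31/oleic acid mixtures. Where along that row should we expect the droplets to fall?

You're asking a simple dried blend to imitate the packing of material assembled by a cell. The same chains can organize differently in different surroundings, so there may be no matching point at all.

In fixed HeLa cells, this loading produces an ordered C–D band that those blends fail to reproduce, probably owing to uneven mixing. I suspect the same in Huh7, though their lipid handling may differ. If the fit settled on a fluid blend, you would underestimate order.

Check by overlaying your droplets on both that row and a phospholipid series. Dry DOPC and DPPC-d62 from chloroform on calcium fluoride at DOPC/DPPC-d62 ratios of 0–8, spaced by 0.5. This covers nearly everything in HeLa, where palmitate-loaded droplets look like almost pure DPPC-d62. Include cells given palmitate plus arachidonate, and adopt the series if it matches both treatments within your replicate scatter.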